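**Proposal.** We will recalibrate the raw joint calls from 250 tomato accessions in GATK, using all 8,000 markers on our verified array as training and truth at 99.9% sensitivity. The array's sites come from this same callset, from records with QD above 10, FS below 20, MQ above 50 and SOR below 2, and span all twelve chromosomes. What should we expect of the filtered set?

**Review.** Taking an entire verified list as a quality standard made me pause, because real variants can have poor read evidence. Such markers pull a high-sensitivity cutoff down and probably teach the model to admit artifacts.

That requires markers that are poorly called in the data being recalibrated. Yours were selected from those very data, under limits stricter than the usual exclusions of QD < 2, FS > 60, MQ < 40 or SOR > 3. Cleaning would remove nothing.

Expect to retain about 99.9% of the markers, along with other SNPs that score within their range. Use the whole list for training and truth, as proposed.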